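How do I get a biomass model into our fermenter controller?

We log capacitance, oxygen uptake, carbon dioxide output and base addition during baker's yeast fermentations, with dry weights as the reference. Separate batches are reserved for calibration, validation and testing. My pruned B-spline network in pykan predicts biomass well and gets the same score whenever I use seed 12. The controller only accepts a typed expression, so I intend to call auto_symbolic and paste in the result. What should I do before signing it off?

An expression like yours comes from two successive fits. Training learns spline curves, and auto_symbolic then picks an elementary function and constants to imitate each curve. Your steady score only checks the first fit. The second can apparently amplify floating-point noise, so seed 12 could give an excellent expression today and an unusable one tomorrow. Running on one thread is no cure.

Start by giving conversion the right input. Send every calibration row through the pruned network immediately beforehand, or the cached activations may represent just one mini-batch. After converting, optimise all constants together for about 200 steps with the sparsity penalty off. This can help, although failures remain possible.

The essential work is repetition. Try about ten seeds, then rerun at least three about six times each without changing anything. Include the poorest seed and the one intended for the controller. Do some reruns in one Python process and others after restarting. Verify that the network comes back the same, so that any remaining scatter belongs to conversion. Write each expression to disk at once, because you may never get it again.

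On the validation batches, log network accuracy, the accuracy of the expression as printed, its term count and its fidelity:

Fidelity = 1 − Σ(e − n)²/Σ(n − mean(n))².

Here e is the expression's biomass prediction and n is the network's. A low value means a bad copy. Discard anything under roughly 0.5 and count it as a failure. That boundary has little evidence behind it, and even high fidelity can accompany a real loss of accuracy.

Select your expression before looking at the test batches. Sign off its coefficients, seed and test score, adding medians, ranges and failure counts separately for reruns and for different seeds.

If the controller accepts longer expressions, also train with Chebyshev, power or Gaussian radial edges, which need no conversion. Cross-validate the basis, seed before initialisation, and scale inputs to [−1, 1] from training ranges, clipping and flagging excursions.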